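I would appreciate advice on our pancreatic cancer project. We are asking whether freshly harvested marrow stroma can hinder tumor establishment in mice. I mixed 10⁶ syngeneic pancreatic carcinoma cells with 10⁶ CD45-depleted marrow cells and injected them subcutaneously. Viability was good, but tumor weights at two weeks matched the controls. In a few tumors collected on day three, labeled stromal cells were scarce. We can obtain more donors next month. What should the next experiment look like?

Most people would first add more stroma, especially after finding so few surviving cells. I would try tenfold less. Fresh marrow stroma can inhibit growth clearly at one cell per ten tumor cells, only weakly at one per one, and not detectably at two per one. That pattern rests mainly on melanoma, and other laboratories have mixed results, so use this plan to check it in your model.

1. Keep your preparation unchanged. Flushed, CD45-depleted marrow is sufficient, and expanding it in culture would require a separate titration.

2. Keep 10⁶ carcinoma cells per injection. Reducing them with the stroma unchanged would raise the ratio further.

3. Randomize about twelve mice each to 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. Declare 10⁵ versus none as the primary comparison. Consider adding 3 × 10⁴, because the optimum may lie lower.

4. Weigh tumors at about two weeks, within your humane endpoints, and confirm the best dose in an independent experiment.

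5. Test specificity at that dose by substituting the same number of CD45-positive cells or tumor-derived fibroblasts.

6. Once suppression is reproducible, fractionate the stroma. Look first at CD31-negative cells, especially the CD105-negative subset, and compare them with CD31-positive cells.

7. Measure Ly6G-positive cells in the tumors, since suppression may depend on them even where T cells are dispensable. To test this, give depleting antibody or isotype control to mice both with and without stroma. You need all four groups because depletion can itself shrink tumors.

Your day-three observation does not justify a higher dose. Stroma can fall to roughly one percent of the cells in a tumor within days and still leave it smaller later, which suggests that it acts early.

If every dose fails, report no detectable suppression at those doses in this model. Whatever the outcome, it will not tell you how established tumors respond.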